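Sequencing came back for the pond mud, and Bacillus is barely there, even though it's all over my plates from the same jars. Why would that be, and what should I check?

Most likely, Bacillus really is a small part of the community and your plates exaggerate it. Its spores survive well in mud and grow quickly on rich, aerobic agar, while most pond bacteria won't grow there at all. For example, 10^5 spores among 10^9 cells per gram could dominate your plates yet give only a handful of reads in 50,000.

There are three other causes worth checking:

- The spores may have resisted extraction, especially with gentle lysis. Re-extract with 0.1 mm beads for three 45-second rounds at about 6 m/s, cooling between rounds.
- The reads may be under another name. Many former Bacillus species are now Priestia, Peribacillus, Cytobacillus or Neobacillus, so look at family and order totals. Sanger sequence 16S from a few colonies to confirm their identity, then search your reads for matches.
- The mud may have changed in storage. If you plated and extracted on different days, repeat both from one well-mixed subsample.

I'd check the names first, since that costs nothing. Then heat some slurry at 80 °C for 10 minutes and plate dilutions alongside unheated slurry. Similar counts mean that your colonies come mostly from spores. Count after overnight growth, before spreading colonies merge. Compare the count per gram with total cells, estimated by microscopy or 16S qPCR. If the ratio is around 0.01% or less, very few reads is just what you should expect.

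If the counts predict far more reads than you got, spike the mud with a known number of spores from your own isolate and compare the original and harsher extractions by Bacillus-targeted qPCR, with unspiked controls. A large gain points to poor lysis and justifies resequencing. Vegetative cells won't do for this test because they break much more easily.

If harsher lysis changes little and spike recovery is good, keep your sequencing results and report Bacillus as readily cultured but low in relative abundance.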